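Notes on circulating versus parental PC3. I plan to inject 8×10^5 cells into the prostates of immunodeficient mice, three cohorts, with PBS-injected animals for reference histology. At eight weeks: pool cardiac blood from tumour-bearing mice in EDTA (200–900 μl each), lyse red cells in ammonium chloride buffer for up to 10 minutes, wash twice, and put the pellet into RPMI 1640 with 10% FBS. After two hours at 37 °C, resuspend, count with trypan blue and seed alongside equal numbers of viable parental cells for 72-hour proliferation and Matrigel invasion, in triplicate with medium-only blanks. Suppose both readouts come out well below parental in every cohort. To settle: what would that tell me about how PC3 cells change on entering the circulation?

It would tell me essentially nothing about how PC3 cells change, because most of the cells seeded from blood would be mouse leukocytes.

Ammonium chloride removes red cells but leaves white cells, and nothing afterwards selects for tumour cells. Even immunodeficient mice carry roughly a million leukocytes per ml, give or take severalfold with strain. Circulating tumour cells are more likely to number tens to perhaps thousands per ml, so as a rough estimate they would make up well under 1% of the pellet. Pooling blood increases both populations together. Two hours in medium is too short for leukocytes to die off or PC3 to grow out, and resuspending everything discards any separation by adherence. Trypan blue only tells me which cells are alive.

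Equal viable counts would therefore mean very unequal PC3 inputs. A well of 10,000 parental cells would be compared with one containing perhaps a few tumour cells, or none. Blood leukocytes will barely divide in this medium, and many neutrophils will die within 72 hours. Some leukocytes may cross Matrigel, but that would not measure tumour invasion. Both readouts could be far below parental even if each circulating PC3 cell were more aggressive. All three cohorts would repeat the same dilution, and neither medium blanks nor reference histology would reveal it.

I need to identify and count the tumour cells before comparing them. I could inject fluorescent PC3 and sort label-positive, mouse CD45-negative cells, although yields may only support single-cell assays. For bulk assays, I will plate the pellet, wash away non-adherent cells, expand the colonies and confirm that they are human, accepting that this tests only differences that persist in culture. Parental cells will get the same lysis and handling, and I will then seed equal numbers of verified PC3.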